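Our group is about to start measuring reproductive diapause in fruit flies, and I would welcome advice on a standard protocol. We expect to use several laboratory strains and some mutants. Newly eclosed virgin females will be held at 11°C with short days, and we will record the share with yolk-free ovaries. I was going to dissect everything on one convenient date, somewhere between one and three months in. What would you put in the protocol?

Let each background determine its date, because arrest doesn't necessarily last. Canton S goes from around half with yolk in the first two weeks to below 10% in week 3, then back to half in weeks 6–9 and about 70% in week 12. In w1118, yolk just becomes more frequent. Mutants lacking dilp5 or dilp2-3 in that background stay more arrested than both through 9–12 weeks. I can't predict your other strains.

Begin with dissections at 1, 2, 3, 6, 9 and 12 weeks. For each strain, distribute one cohort randomly, allowing at least four vials of about ten per date. Have a blinded scorer record stages and count females with any oocyte at stage 8 or above. Check the scoring against fresh adults, which should lack yolk, and week-old females from 25°C, which should all have it.

Once replicate vials show a clear shape, target the dip, pick freely within a low plateau, or report incidence and week for a rising curve. Where the budget allows Canton S only one date, write in 3 weeks.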